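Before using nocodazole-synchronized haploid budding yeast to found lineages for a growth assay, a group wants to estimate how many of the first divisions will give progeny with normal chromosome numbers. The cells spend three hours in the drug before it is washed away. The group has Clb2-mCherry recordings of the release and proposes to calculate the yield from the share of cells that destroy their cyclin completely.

Start with what produces a falling trace. Unattached kinetochores recruit Mad2 and restrain APC/C, which otherwise destroys Clb2. After washout, they are captured over as much as an hour. Models suggest that restraint weakens as their number drops, allowing a chance fluctuation to activate APC/C early.

Complete degraders therefore comprise two groups, D = R + S, where R satisfied the checkpoint and S slipped. Clb2 supplies only D. Writing s = S/D, the proposal overstates R by 1/(1 − s). Because s can exceed one half after such an arrest, the group could be counting at least twice as many safe exits as it has.

Finding s requires a second observable, so record Mad2-GFP with Clb2-mCherry from G1, covering the nucleus with about eleven planes at 0.3 µm spacing.

The two routes differ at the instant of activation. Locate it as the start of sustained decline in the smoothed, background-subtracted Clb2 average of mother plus bud. Arrested cells and partial degraders, which lose less than half within 90 minutes, fall outside D and get their own totals.

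A signalling kinetochore appears as a spot. Deconvolution, maximum projection and a Laplacian-of-Gaussian filter isolate spots, making the cell's maximum a localization index. G1 provides the baseline, so take 1.1 times its highest index as the boundary. Cells above it at onset belong to S, and the rest to R. Recalculate with nearby boundaries. For the amount of Mad2, sum 5×5 pixels around the focus in average projections without deconvolution.

Mad2 is only a proxy, and slippage need not always cause an error, so the yield also needs a segregation measurement. If a fluorescently marked chromosome missegregates with frequency p, and all 16 behave alike and independently, the error-free fraction of divisions is (1 − p)^16. A hypothetical p of 0.05 leaves only about 44%. Use your measured p for the yield, and treat agreement with 1 − s as support for it.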